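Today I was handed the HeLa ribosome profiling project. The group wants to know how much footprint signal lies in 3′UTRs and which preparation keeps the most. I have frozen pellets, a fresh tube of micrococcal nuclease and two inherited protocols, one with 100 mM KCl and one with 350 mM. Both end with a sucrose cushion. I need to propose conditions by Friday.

These reads come from protected fragments that outlast the nuclease, and 3′UTR fragments give way sooner than coding ones. They do withstand salt, so my instinct that 100 mM would be gentler is probably backward. Salt belongs among my digestion settings.

I will propose 350 mM KCl, 5 mM each of magnesium and calcium, and about 100 units for 40–60 minutes at room temperature. Because other groups' results conflict, I will also test several doses at both salt levels on one lysate, comparing the fraction of mRNA reads in 3′UTRs.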